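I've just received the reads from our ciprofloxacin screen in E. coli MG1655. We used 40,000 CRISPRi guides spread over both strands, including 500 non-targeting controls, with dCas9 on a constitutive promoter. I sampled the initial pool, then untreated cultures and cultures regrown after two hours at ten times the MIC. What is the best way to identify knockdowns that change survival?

Score template-strand guides separately for essential genes whose coding-strand guides have disappeared from the untreated pool. They repress gently enough to persist, so discarding them loses hits, and using them as controls skews your null.

Average their log2(treated/untreated) frequency ratios per gene, subtract the non-targeting mean, and divide by the non-targeting standard deviation. Elsewhere, use coding-strand guides. Plot the weak guides by function, expecting ribosomal genes to rise together because reduced translation can protect cells. Direct evidence is from another species, and slow growers can appear enriched, so confirm with colony counts.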